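To block JAK/STAT signalling in half of a developing fly wing, researchers can deplete the receptor or express a truncated one. Depletion lets surplus signalling ligand spill into the other half. The truncated receptor cannot signal but still catches ligand, so the neighbours are spared.

Worm geneticists meet a related difference. A gene regulator that normally switches from repressing to activating can be jammed in repression by one substitution, doing more harm than a deletion. In both cases, a broken protein keeps part of its behaviour, which a missing protein cannot do.

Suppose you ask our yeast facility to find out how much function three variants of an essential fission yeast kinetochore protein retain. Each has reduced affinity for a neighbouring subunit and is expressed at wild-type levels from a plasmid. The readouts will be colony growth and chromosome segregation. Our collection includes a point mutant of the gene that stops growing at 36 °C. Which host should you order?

That stock strain may also contain a broken protein that still binds. As the truncated receptor catches ligand, it could capture the neighbouring subunit, yielding to wild type more readily than to your variants. You would then overestimate their defects. Retained binding is useful in the fly wing, but here you want it gone.

The evidence comes from other proteins and varies between labs, so this is a suspicion to test. Order a deletion strain for plasmid shuffling, and confirm by blot that the covering wild-type protein is lost. Compare identical constructs there and in the point mutant, both at 36 °C, ideally adding a partly defective variant that binds normally. Recovery confined to weak binders suggests competition. Include variants that complement well, since a self-assembling resident can cover their faults, and report function from the deletion host.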